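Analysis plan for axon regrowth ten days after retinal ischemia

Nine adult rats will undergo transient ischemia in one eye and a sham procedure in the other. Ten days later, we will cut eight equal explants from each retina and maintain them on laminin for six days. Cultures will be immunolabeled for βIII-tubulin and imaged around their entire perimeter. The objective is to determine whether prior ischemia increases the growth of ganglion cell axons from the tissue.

The primary outcome will be the number of GFAP-negative axons crossing a line 200 µm from the explant border. Total tubulin area is unsuitable because ischemia promotes the emigration of Müller cells and astrocytes, a portion of which express βIII-tubulin. Area could therefore favor the ischemic eye even if axon growth were identical.

All cultures will also receive a stain for the glial marker GFAP and a nuclear stain. A masked observer will accept a fiber only if it is thin, continuous, positive for tubulin, and negative for GFAP. Lack of a nucleus will not suffice, since long glial processes often show none. Where the labels overlap, confocal sections will distinguish an axon lying on a glial process from a double-labeled process. We will not subtract GFAP-positive pixels, as this would discard real axons.

Counts from attached explants, ideally five to eight, will be averaged per retina and compared within rats. Double-positive cells will be tallied separately, and glial migration will be reported as outlying GFAP-positive area divided by explant area. Conclusions will apply only to growth in culture.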